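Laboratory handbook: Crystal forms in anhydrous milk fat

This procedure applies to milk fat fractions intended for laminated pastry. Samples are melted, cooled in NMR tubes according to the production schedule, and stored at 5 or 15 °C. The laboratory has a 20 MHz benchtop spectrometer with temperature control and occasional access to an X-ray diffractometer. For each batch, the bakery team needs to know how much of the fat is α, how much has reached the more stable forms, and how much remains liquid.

Real β/β′ crystals give a more complicated decay than one damped sinc can describe. With one function per phase, the α Gaussian tends to absorb the remainder, which can put a tenth to a quarter or more of the signal into absent α and misidentify the main form in partly melted fat.

1. Record about 100 µs of free induction decay (FID), then CPMG echoes covering the liquid decay. The echoes help distinguish semisolid from liquid. Use replicate tubes, because low solid contents give scattered results.
2. Represent α by exp[−½(t/T)²], with 20 linearly spaced T values from 11 to 13 µs. Keep this window narrow so that it is less able to capture faster β/β′ signal.
3. Represent β/β′ by two families, so that its signal has somewhere appropriate to go. Use exp[−½(Bt)²]·sin(At)/(At), with 40 linearly spaced A values from 0.145 to 0.190 rad/µs, and exp(−t/T), with 100 logarithmically spaced values from 17 to 45 µs.
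4. Cover slower material with 100 logarithmically spaced exponentials for semisolid (50 µs to 2 ms) and another 100 for liquid (2 ms to 1.2 s).
5. Choose B by minimising residuals for a well-tempered sample, then fix it so that batches are comparable. Expect about 0.060–0.067 µs⁻¹.
6. Fit the whole decay by non-negative least squares, freeing only the amplitudes. Divide each class's sum by the total, pooling both β/β′ families and listing semisolid separately. The fit cannot separate β from β′.
7. As a cross-check, fit the FID alone with S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL), with all parameters positive and free. Calculate M₂ = 1/T² + A²/3. Expect about 0.007 µs⁻² for α and 0.014–0.016 µs⁻² for β/β′, so a high value contradicts a mainly α solid.
8. Confirm representative batches by diffraction and report fractions as semi-quantitative. These windows rest on limited cocoa butter evidence and may not suit milk fat. False assignments remain possible in either direction.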